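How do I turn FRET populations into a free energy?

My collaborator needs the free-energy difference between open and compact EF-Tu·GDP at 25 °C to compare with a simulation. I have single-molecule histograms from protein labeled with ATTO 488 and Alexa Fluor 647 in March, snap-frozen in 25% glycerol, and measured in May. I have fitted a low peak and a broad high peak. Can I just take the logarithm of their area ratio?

The formula is ΔG = −RT ln[p/(1 − p)] for open to compact, where p is the compact fraction, but your p needs verifying first. Thawed, labeled EF-Tu can contain an artifactual population at 0.9–1, which a broad high peak would absorb.

As a purely arithmetic example, 10% artifact makes a true 10% compact fraction look like 0.10 + 0.90 × 0.10, or 19%. Your ΔG would fall from about 5.4 to 3.6 kJ/mol.

Label a new batch, keep it dark on ice, and measure promptly without freezing. Incubate 0.5–1 µM protein with 10 mM GDP for two hours at 37 °C. Dilute to 50–100 pM with 1 mM GDP and 0.1 mg/mL BSA, and measure at 25 °C. Calculate ΔG from at least three measurements across two purifications.

Keep a May dataset only if its fraction of doubly labeled molecules above 0.9 agrees with the fresh replicates within their variation. The artifact is unpredictable and its size is not established, so no fixed correction exists. Cutting off the top bins would remove real compact molecules too.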